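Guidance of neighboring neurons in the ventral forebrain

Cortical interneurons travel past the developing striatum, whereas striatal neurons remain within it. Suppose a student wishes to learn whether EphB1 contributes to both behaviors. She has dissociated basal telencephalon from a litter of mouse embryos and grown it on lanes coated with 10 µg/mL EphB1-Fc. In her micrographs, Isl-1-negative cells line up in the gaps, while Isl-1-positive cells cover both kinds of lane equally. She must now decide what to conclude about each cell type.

Her images support interneuron repulsion but leave the striatal question open. A neuron may detect enough EphB1 to alter its signaling and still keep moving. The concentration that deflects its neighbors can therefore leave it looking indifferent, even though a richer coating would stop it.

The informative design uses two concentrations in parallel. The main condition is 50 µg/mL EphB1-Fc preclustered with 80 µg/mL fluorescent anti-human IgG, and the reference is 10 µg/mL with 30 µg/mL antibody. Each has an Fc-only control of equal molarity and antibody content. Lanes are coated for 30 minutes at 37°C and overlaid with laminin and poly-L-lysine. Cells are seeded at about 750 per mm², fixed two days later, and stained for Isl-1.

Somata are tallied by cell type, because a combined count can conceal opposing preferences. Counts divided by lane area give densities, D, and preference equals D_on/(D_on + D_off). A suitable dose reveals both responses while controls stay close to the neutral value of 0.5. At the higher concentration, she should expect striatal neurons to gather on EphB1 while interneurons continue to avoid it.

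Should the striatal cells remain scattered, she can stain for Src phosphorylated at tyrosine 418. A weaker signal on the EphB1 lanes would suggest that they sense the cue and that more protein is worth trying.

Gathering may reflect attraction or adhesion as well as arrest, so movement must be measured in live recordings or in explants scored by cell type. She can also ask whether activating Src removes the accumulation. A preference induced by the inhibitor PP2 is insufficient by itself, since it can appear in both populations.

These concentrations are thinly supported starting points, and they differ in antibody ratio too. The threshold and optimum are unknown, so titration is advisable with a new lot or surface.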